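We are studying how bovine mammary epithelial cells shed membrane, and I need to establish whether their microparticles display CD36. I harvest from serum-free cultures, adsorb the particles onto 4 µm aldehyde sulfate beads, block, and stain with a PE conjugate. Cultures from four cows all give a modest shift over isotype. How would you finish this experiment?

Your priority is a preparation from bovine cells confirmed to lack CD36, preferably from several cell types. An antibody can cling to antigen-free particles more than its isotype does, and it would do so for every cow.

Grow and harvest those cells as you do the mammary cultures. Load equal particle protein onto beads, and use one filtered, titrated CD36-PE stock at one concentration throughout. Include known CD36-positive particles too.

Next, stain blocked beads carrying no particles, because blocking works in some laboratories' hands and fails in others. Glycine plus 5% bovine serum albumin is worth trying. If these beads stay fluorescent, try staining the particles first, washing at 20,000 × g for one hour, and then coupling. Carry antibody alone and the negative particles through that procedure as well. Neither order is proven superior, and clean empty beads cannot exclude sticking to particles.

Your specific signal is mammary fluorescence minus negative particle fluorescence. Unless it consistently exceeds the scatter among negative preparations, write that no specific staining was detected, which leaves low-level CD36 possible.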